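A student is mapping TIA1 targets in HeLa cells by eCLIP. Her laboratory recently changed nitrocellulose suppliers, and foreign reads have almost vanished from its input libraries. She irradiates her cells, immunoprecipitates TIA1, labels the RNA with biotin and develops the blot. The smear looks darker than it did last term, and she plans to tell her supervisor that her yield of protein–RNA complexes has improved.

**1. Does the darker smear establish a better yield?**

No. Transfer enriches for complexes, but some uncrosslinked RNA also sticks, in amounts that vary by product. Expect roughly a tenth of the smear, and sometimes upwards of a fifth, although these estimates rest on limited evidence. Fewer foreign reads show only that the membrane brings less RNA with it. It could still trap more HeLa RNA.

**2. What should she measure?**

She should process equal cell amounts with and without UV, run them side by side, and blot portions onto each supplier's membrane. Using the same unsaturated exposure, she measures the area she would cut, subtracts nearby background, and divides no-UV by UV signal. A fraction above roughly 0.2 deserves attention. If the no-UV signal drops on the old stock, the new membrane is implicated.

**3. Would that make her libraries unusable?**

Probably not, since such background seldom reshapes eCLIP enrichment. She should make libraries on both products. If peak enrichments over size-matched input agree across products about as well as across replicates, distortion is unlikely.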